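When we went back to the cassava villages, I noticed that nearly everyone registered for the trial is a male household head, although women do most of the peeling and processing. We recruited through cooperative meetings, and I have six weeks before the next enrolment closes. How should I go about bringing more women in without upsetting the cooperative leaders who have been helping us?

Go to the cooperative leaders first and ask for their help with a gap in the trial: you need the people who peel and process cassava to judge it, or you could recommend a variety that nobody wants to use. Thank them for the recruitment so far and, if you can, offer additional places so that nobody loses one. Agree on a target, such as women making up half of the new enrolment.

Use the first week for those conversations, and the second to have a female colleague or extension worker ask women separately what would make taking part practical. In weeks three and four, recruit through savings groups, processing sites, markets and religious groups, with the leaders making introductions where that helps. Keep sessions short and nearby, at times women choose, with children welcome. Count registrations by village at the end of week four, leaving two weeks to follow up where numbers are low.

Check your own rules as well. Requiring cooperative membership, land ownership, literacy or a phone can exclude women, as can a form asking for the household head. Register whoever will do the work under her own name, and deliver cuttings and any expenses directly to her. Where a husband's agreement is customary, invite couples to the first meeting.

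Women with land and time can host their own plots. Where they have neither to spare, register them as evaluators on the household plot and record their rankings separately, out of their husbands' hearing. You can offer this to households already enrolled, too. If a leader is reluctant, suggest a pilot in one village, and if enrolment still falls short, hold processing days at harvest where women rank peeling ease and product quality. Pay for that time, since the trial adds to their workload.

When you report back, credit the cooperatives publicly for widening participation. It gives the leaders a reason to do it again next season.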